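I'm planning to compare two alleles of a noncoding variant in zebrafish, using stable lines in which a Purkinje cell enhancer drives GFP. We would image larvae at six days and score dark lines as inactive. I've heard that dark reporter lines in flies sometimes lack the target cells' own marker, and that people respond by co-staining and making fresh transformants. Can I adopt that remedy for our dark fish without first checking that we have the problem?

Adopt the co-stain, yes, since it is cheap, but hold off on new lines. In young adult flies with synthetic Kenyon cell enhancers, GFP-negative lines can also lack the marker Dachshund. Whether fish do anything similar is something your stain must tell you. Stain dark, bright and nontransgenic larvae together for GFP and a Purkinje marker, repeating any failed stain. If the cells and marker look normal, report no detectable activity at six days. Only if the marker is specifically missing should you call that line inconclusive and try an outcross or an independent founder.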